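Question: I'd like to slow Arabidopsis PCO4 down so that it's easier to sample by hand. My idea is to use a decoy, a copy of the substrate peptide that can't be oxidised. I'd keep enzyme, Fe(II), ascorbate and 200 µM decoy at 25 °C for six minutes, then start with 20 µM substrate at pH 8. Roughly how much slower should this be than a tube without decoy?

Best answer: A simple competition calculation assumes that the enzyme is the same whichever ligand reaches it first. In your scheme, it spends several minutes binding something that it can't turn over. Proteins don't always relax as soon as a ligand departs, so the substrate may meet an enzyme with different kinetics from the one in your comparison tube.

That argument alone doesn't give a direction, but for PCO4 the direction is known. Preincubation with unreactive substrate mimics tends to speed it up, often several-fold, and can do so even with a mimic that otherwise inhibits. A persistent, more active conformation is the probable reason, though it isn't proven. Expect your sampling window to shrink.

To give the decoy a chance of working, mix it with the substrate and add the two together. Try your original order separately, with no-decoy and unrelated-peptide tubes for each, and quench every 30 seconds for the first two minutes so that you catch any fast reactions. Many of these mimics are poor inhibitors, so adopt yours only if simultaneous addition slows the reaction by more than the scatter of the controls. Then titrate it, in that same order, to the rate you want.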